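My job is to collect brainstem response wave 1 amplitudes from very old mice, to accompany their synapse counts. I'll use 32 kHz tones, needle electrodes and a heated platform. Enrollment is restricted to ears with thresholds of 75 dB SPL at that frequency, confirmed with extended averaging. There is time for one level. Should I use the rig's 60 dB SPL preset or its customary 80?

Choosing the stronger stimulus to overcome poor sensitivity can sacrifice information that a gentler one would reveal. In mice with broad synapse loss, wave 1 at 60 dB generally predicts counts better than at 80, rivaling the best envelope following response. Perhaps fiber loss affects weaker sounds more.

But that advantage requires a response to the weaker sound. Every ear I enroll will have a threshold 15 dB above the lower preset, so I'd be comparing synapse counts with background noise. More sweeps can rescue a small response, but these thresholds already rest on extended averaging. Even 70 dB would fall short.

Only 80 dB is above threshold in these ears. I'll record there as usual and report the amplitudes alongside the histology.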